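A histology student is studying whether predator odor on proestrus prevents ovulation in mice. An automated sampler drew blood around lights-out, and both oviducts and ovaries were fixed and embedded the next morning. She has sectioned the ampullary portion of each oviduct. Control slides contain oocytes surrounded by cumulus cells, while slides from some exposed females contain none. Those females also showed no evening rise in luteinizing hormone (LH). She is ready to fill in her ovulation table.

Section the remaining length of both oviducts, mapping every oocyte, before entering any female as negative.

**Question 1. Why are the existing slides insufficient, even with the hormone data?**

Oocytes only pass through the ampulla. If released early, they may lie in the isthmus by morning, still inside the uncut wax. Evening blood samples also assume the normal schedule, so both measurements can miss the same ovulation.

**Question 2. How should she collect and score the missing information?**

She should examine serial sections through to the uterine junction, following each oocyte across neighboring sections to count it once and noting its segment. An ampullary location fits ordinary timing, while a lower location suggests early release. Two complete, empty series mean no ovulation was detected before fixation. Missing sections make a negative uncertain.

**Question 3. What can the embedded ovaries add?**

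Fresh corpora lutea would support recent ovulation. Neither they nor oocyte location would prove an early LH surge. Confirming the timing requires tissue collected earlier from additional mice.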